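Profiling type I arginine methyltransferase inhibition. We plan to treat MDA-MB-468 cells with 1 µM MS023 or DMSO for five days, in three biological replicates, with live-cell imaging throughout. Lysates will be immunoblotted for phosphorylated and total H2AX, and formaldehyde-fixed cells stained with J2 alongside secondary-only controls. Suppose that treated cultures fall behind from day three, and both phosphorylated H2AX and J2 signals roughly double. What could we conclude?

The timing helps distinguish enzyme inhibition from general injury. Acute toxicity could raise both signals, but injury severe enough to explain them should produce rounding, detachment or slowed growth within the first day or two. Imaging instead shows divergence from day three, as expected when existing arginine methylation must be lost through protein turnover and division. Since 1 µM is also an ordinary concentration for cellular inhibition by MS023, acute nonspecific toxicity is unlikely. Reduced asymmetric dimethylarginine on a blot and no response to the inactive analogue MS094 would strengthen the attribution.

The markers have narrower limits. Phosphorylated H2AX, normalized to total H2AX, reports damage signalling, which can arise from replication stress or apoptosis as well as direct breaks. A small dying population could contribute appreciably by day five, so the blot does not identify the initiating lesion. The secondary-only control excludes secondary antibody background, but does not establish what J2 binds. Double-stranded RNA remains the likeliest source of a doubling in identically processed cells, and loss of staining after RNase III treatment would confirm it.

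The supported conclusion is that MS023 causes delayed growth suppression in MDA-MB-468 cells, accompanied by increased DNA damage signalling and accumulation of J2-reactive double-stranded RNA, most likely through type I PRMT inhibition. These measurements do not establish which enzyme is responsible, whether either change causes the growth defect, or whether an interferon response follows.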